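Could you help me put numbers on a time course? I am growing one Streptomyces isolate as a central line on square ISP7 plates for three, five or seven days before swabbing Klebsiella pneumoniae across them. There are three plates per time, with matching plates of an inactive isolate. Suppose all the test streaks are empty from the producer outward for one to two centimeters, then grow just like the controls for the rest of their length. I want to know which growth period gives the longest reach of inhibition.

Each point on an indicator streak reports growth at its own distance from the producer, so a gap sums up the streak only when all the inhibition lies within it. That fails with some Streptomyces on ISP7, where K. pneumoniae grows nearby and is inhibited farther away. The streaks you describe have a single empty stretch beginning at the producer, followed by normal growth to the end. Ordinary gap measurement captures exactly the reach you want.

1. Stagger the producer inoculations so that the three-, five- and seven-day plates, with their controls, finish at 28°C on the same day. One indicator suspension can then serve them all.

2. The evening before, plate the Klebsiella on LB agar and grow it overnight at 37°C.

3. Suspend several similar colonies in LB broth and adjust to an OD625 of 0.08–0.13, which corresponds to 0.5 McFarland.

4. Swab at right angles to the central line, leaving 2 cm between streaks, and incubate overnight at 37°C.

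5. For each streak, measure in millimeters from the edge of the Streptomyces growth to the point where the Klebsiella begins.

6. Average the streaks within each plate. They share one producer line, so the plate is your unit of replication.

7. For each growth period, calculate the mean and standard deviation of the three plate values, and plot those values against days of producer growth.

Report the mean gap for each period, and choose the period with the largest mean as the one giving the longest reach.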